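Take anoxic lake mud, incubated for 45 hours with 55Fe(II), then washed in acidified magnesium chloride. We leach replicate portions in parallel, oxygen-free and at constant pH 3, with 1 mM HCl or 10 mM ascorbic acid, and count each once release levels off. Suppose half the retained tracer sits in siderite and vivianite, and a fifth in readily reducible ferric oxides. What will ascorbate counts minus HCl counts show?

The difference will be about a fifth of the retained tracer, the share held in readily reducible ferric oxides. We expect roughly 50% in the HCl leach and 70% in the ascorbate leach.

Siderite and vivianite are ferrous minerals that dissolve at pH 3 without a reductant, so their tracer appears in both solutions and cancels when we subtract. Ferric oxides are only sparingly soluble at that pH, but ascorbate reduces them and releases their iron as Fe(II). The magnesium chloride wash has already removed dissolved and exchangeable tracer.

We might wonder whether ascorbate, which also complexes iron, could dissolve the ferrous minerals faster and inflate the difference. That could matter at an early sampling time, but we hold the pH constant and count after release levels off, when both leaches have dissolved the same ferrous pool. Any other acid-soluble tracer likewise raises both totals equally.

We therefore assign the extra 20 percentage points to reducible ferric oxides, with about 30% of the tracer remaining in phases that resist both leaches.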